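A cytometrist would naturally assume that Thetis cells, immune cells recognised by the transcription factor RORγt, all give a signal for it. Yet one subset makes so little that, in the gut-draining lymph nodes of young mice, demanding the signal loses about half of its members.

Water microbiologists likewise expect Pseudomonas aeruginosa to grow blue-green on a particular selective agar. From wastewater, however, most true colonies are tinged brown and go uncounted. In both fields, a description of the typical case has become an entry requirement, and nobody examines what fails it.

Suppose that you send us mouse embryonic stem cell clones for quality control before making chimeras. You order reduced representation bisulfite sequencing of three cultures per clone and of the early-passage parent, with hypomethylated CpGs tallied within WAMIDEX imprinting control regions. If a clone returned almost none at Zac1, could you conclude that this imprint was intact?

Your tally also has an entry requirement, and real signal that fails it will vanish unexamined. Catalogue position acts as the marker or colour, and CpGs just outside are the dim cells or brown colonies. You could therefore pass a damaged clone.

A low tally does not establish retention, because catalogued boundaries can split or truncate the real region. At Zac1, nearly all the signal can fall between two annotated intervals. Ask us to test CpGs genome-wide and plot every covered site in the gaps and 1–2 kb flanks. We will look for roughly 50% methylation in the parent and severe loss in the clone, merging or extending intervals only where that pattern continues across replicates. Then judge every clone on the same revised boundaries, averaging all adequately covered CpGs.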